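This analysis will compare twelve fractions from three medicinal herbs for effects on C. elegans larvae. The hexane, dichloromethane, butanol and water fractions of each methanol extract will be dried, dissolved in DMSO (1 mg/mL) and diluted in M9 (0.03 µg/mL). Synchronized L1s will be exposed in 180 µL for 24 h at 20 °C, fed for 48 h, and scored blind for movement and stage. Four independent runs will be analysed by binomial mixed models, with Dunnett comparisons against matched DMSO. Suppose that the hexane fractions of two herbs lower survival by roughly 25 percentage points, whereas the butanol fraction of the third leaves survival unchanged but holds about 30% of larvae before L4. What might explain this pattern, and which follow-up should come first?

Let's start with whether leftover hexane or butanol could produce these effects. We have 30 ng/mL of total fraction in the well. Even if all of it were solvent, we would have only about 0.4 µM, whereas such solvents generally need concentrations orders of magnitude higher to harm worms. Drying lowers that further, and the same solvents gave inactive fractions from other herbs. We can dismiss carryover, and our DMSO is matched at just 0.003%.

Next we ask whether being short of L4 means arrest. After 48 hours of feeding at 20 °C, controls should be around L4, so slow growers could look arrested at a single observation. That affects how we describe the effect, although it remains a real developmental difference.

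We therefore most likely have different plant constituents at work: lipophilic, lethal compounds in the two hexane fractions, and more polar compounds, perhaps glycosides, slowing development in the butanol fraction. One dose cannot establish distinct mechanisms, since a weaker toxicant might only delay growth. We should first run a concentration series of the three active fractions, roughly 0.003 to 3 µg/mL, scoring survival and stage through 96 hours of feeding. That separates potency, delay and arrest, and sets up activity-guided fractionation.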